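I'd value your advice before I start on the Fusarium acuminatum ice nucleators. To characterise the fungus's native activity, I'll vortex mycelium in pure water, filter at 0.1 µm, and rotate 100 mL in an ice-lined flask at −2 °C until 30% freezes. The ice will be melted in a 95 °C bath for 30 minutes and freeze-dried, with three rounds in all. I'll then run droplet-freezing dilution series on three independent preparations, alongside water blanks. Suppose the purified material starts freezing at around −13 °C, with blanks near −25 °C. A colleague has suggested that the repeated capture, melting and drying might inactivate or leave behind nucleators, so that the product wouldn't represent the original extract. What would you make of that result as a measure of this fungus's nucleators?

Let's ask what ice-shell purification relies on. It was developed for antifreeze proteins, and it needs the target to enter growing ice and survive recovery. A hot melt adds another requirement, heat tolerance, which some small antifreeze proteins and ice-active polysaccharides can meet. Does our material?

Capture is the smaller worry. Fusarium nucleators are soluble, pass fine filters and bind ice, so we can expect to collect them, although each round will leave some behind. Losing even 90% would mainly move us one tenfold step along the dilution series, and an active extract should still freeze warm when concentrated. These nucleators also tolerate freezing and drying fairly well.

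The melt is different. Their activity comes from proteins, with the warmest freezing depending on small subunits assembled into larger, ordered surfaces. Once the ice has gone, our roughly 30 mL sample will heat rapidly towards the bath temperature and spend much of the half hour hot enough to denature them. We then do that twice more. Heating of this kind is a standard way of destroying proteinaceous nucleation activity, so we should expect a large loss.

Native extracts of this fungus typically start freezing at roughly −5 to −7 °C. An onset at −13 °C fits damaged remnants or a weaker, heat-resistant component. The blanks show that something beyond the water is nucleating, but three preparations would simply reproduce the same damage.

So we should treat −13 °C as the residual activity of heat-treated material, which substantially understates the fungus's native ability. Your colleague is right, chiefly about the melting. We should melt the ice at about 4 °C, keep it cold, and compare dilution series of the untreated filtrate and each round, normalised to starting material. Heating one filtrate aliquot to 95 °C should confirm the cause, while cold processing should preserve the warm onset.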